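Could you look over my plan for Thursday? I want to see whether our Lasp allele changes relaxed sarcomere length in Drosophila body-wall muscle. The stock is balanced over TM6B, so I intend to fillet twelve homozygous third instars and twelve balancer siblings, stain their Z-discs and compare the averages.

Use Tubby-free controls, because that TM6B marker shortens sarcomeres. Then match for size, since smaller third instars tend to have shorter sarcomeres regardless of genotype. Pin consistently, measure only VL3, and record each fibre's full length. Compare per-larva averages within a shared fibre-length window chosen beforehand, perhaps 400–500 µm. Evidence from other labs is mixed, so first plot sarcomere against fibre length in a pilot. If the allele itself changes fibre length, report unmatched results too. Check crawling as well, because reduced contraction can lengthen sarcomeres.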